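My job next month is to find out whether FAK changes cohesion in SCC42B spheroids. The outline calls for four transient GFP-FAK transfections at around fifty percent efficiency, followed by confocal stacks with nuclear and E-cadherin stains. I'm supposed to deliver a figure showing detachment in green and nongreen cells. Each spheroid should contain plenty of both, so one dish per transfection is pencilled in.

One dish won't do, because it makes the nongreen cells my baseline. In this system they do most of the leaving, while green cells rarely go and mock-transfected spheroids don't shed. I would end up calling FAK protective when transfection with it promotes detachment. Influence from expressing neighbors is the likely cause, but I need an outside baseline whatever the cause is.

1. I'll pair every transfection with a separate GFP-only culture, matching spheroid size and the percentage of green cells. This is the change that decides whether I get the direction right.

2. I'll mark each cell as positive or negative, and as interior, edge or detached.

3. I'll work out D, detached cells over counted cells, for the whole population and for each reporter class.

4. Within each transfection, I'll take D(GFP-FAK) − D(GFP-only) for those three groups. That gives me four differences per group and avoids dividing by a control value that may be zero.

5. I'll compare junctional E-cadherin the same way, edge with edge and interior with interior, at fixed imaging settings. I expect weaker staining in negative cells, with positive cells mostly keeping it inside nests and losing it at edges. A blot could hide this, since total E-cadherin goes up slightly.

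6. I'll add vimentin and N-cadherin, because cells partway through a mesenchymal transition can keep E-cadherin. In SCC42B, vimentin rises whether or not a cell is green. I'll also measure circularity, 4π × area/perimeter², which drops as strands grow out.

To claim an effect on neighbors, I would have to mix in dye-labeled, never-transfected cells and see them change with GFP-FAK transfectants but not with GFP-only ones. This figure doesn't need that claim. I'll book paired cultures for all four transfections and put the overall difference in the first panel, with the breakdown by reporter status next to it.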